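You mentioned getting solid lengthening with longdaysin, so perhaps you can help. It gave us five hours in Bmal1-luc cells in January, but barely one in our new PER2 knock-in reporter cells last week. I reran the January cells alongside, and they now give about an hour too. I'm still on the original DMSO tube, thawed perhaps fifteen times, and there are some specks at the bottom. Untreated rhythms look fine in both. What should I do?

I don't have bench results of my own, but yours point strongly to the stock, so I'd replace it. The January cells have lost their response too, which argues against the new reporter being responsible, and the specks are probably precipitated longdaysin. DMSO absorbs water each time it is opened, and that, with repeated freezing, can bring compound out of solution and lower your real dose.

Dissolve fresh powder at 10 mM in newly opened anhydrous DMSO and check that it is completely clear. Freeze single-use aliquots, tightly capped and protected from light, at minus 20 or preferably minus 80 °C. Let each reach room temperature before opening, then dilute into warm medium and mix immediately.

On the next plate, give both lines vehicle and fresh drug at 1, 3 and 10 µM, including your January dose if it differs. Add the old stock at the January dose for comparison. Use three or four wells per condition, match DMSO throughout at about 0.1%, and record for at least five days, omitting the first from the fit. If fresh drug restores roughly five hours in the January cells and the old tube still gives one, you have your answer.

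If you have no powder to hand, warm the old tube to 37 °C and vortex or sonicate it. Recovery of activity once the specks dissolve would support precipitation, but I'd use that only as a pilot because the concentration is uncertain.

Should fresh stock also be weak, check the dilution arithmetic against your January notes, then look for changes shared by both lines, particularly serum lot or percentage, medium and recording temperature. After that, try another lot of compound and an early-passage vial of cells. If only the knock-in stays weak, it may really be less sensitive, which the dose series will show.

Flag any other recent experiments that used the old tube, since their doses may have been low too.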